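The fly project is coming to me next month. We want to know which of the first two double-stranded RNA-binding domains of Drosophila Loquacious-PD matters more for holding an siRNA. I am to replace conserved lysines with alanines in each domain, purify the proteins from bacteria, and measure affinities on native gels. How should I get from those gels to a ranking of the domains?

Ordinarily I would call a lone shifted band 1:1 and rank the domains by the loss of affinity, but that assumes the mutations leave the number of bound proteins alone. In purified human TRBP they don't. Lysine-to-alanine changes in either RNA-binding domain weaken siRNA binding, yet yield one slower band, from a complex that gains protein as the concentration rises. Equivalent PACT mutants keep their normal size, so family resemblance won't tell me what Loquacious does. The checks suited to TRBP are my starting point.

First, I'll titrate each protein up to 1,300 nM against 0.5 nM labeled siRNA, with mutants and wild type on one native gel so that I can compare mobility directly.

Second, and most important, I'll size the complexes on Superdex 200 in 150 mM NaCl, using 300 nM siRNA and 330, 650 and 1,300 nM protein. Wild type gets the same series. A peak that keeps eluting earlier indicates a growing complex, which a single concentration could never reveal. The column uses 600 times as much RNA per volume as the gel and may favor different species, so I won't automatically match peaks to bands.

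Third, I'll inject RNA alone to locate the free duplex, and each protein alone to see whether any assembly needs RNA. If a mutant is oversized by itself, my first move will be to repurify it or try another substitution. If I still need that domain's own affinity, I'll try the isolated domain, once I have verified that it is monomeric.

The sizes then determine the analysis. For mutant and wild-type steps with matching stoichiometry, I'll calculate ΔΔG = RT ln[Kd(mutant)/Kd(wild type)]. Any mutant with a larger or growing complex will be listed by apparent Kd and size, and I'll leave it out of the ranking.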